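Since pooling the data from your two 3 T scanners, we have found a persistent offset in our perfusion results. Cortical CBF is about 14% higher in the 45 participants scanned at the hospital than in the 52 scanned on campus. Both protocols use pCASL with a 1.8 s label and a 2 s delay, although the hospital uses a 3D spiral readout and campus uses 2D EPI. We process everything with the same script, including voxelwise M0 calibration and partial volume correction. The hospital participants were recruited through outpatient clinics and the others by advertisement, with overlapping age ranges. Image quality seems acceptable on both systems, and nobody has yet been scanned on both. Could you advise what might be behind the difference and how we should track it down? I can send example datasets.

My best bet is that the shared script misses a difference between the readouts, most likely slice timing. In 2D EPI, each slice is acquired roughly 30 to 50 ms after the last. Assuming 2 s throughout underestimates campus CBF, and an average extra delay of about 220 ms would explain your 14%. Plot the hospital to campus ratio against slice position. If it grows toward the vertex, use the actual delay for each slice.

A flat ratio points toward calibration. Check each M0 scan's repetition or saturation recovery time, since a short one left uncorrected inflates CBF, and verify vendor scaling factors. Then check background suppression, which costs roughly 5% of the label per inversion pulse and needs its own efficiency correction for each protocol.

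Also compare results before partial volume correction, because the spiral's greater blurring makes that step behave differently. Recruitment could contribute through anemia, medication or caffeine, so compare those where recorded.

If a gap remains, scan six to ten volunteers on both systems on the same day, in balanced order, to separate scanner from cohort. Meanwhile, include site as a covariate with age and sex, rather than rescaling away a possibly real difference.

Please do send two or three raw datasets per site, with M0 images, protocol printouts and the script.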